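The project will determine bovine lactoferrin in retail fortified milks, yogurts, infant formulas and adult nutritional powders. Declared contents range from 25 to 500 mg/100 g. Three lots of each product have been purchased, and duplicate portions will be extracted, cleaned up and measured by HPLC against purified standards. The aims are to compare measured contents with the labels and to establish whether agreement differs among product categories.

Recovery will be established for every product before any comparison, because unequal losses during extraction or heparin capture would mimic real differences in content. External calibration leaves those losses uncorrected.

Spikes spanning the expected content will be added before two extractions in warm 0.2 M phosphate, pH 8. Percentage recovery will equal 100 × (spiked result − unspiked result) / amount added. Products reaching 90% will remain in this buffer. Partially hydrolysed formulas will receive particular scrutiny, as laboratories obtain conflicting recoveries from them and the reason has not been tested.

Failing products will be extracted in fresh pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. The additives will be evaluated as a set because they are most effective combined. This urea concentration permits binding, whereas raising the pH reduces recovery. Two or three extractions will be considered below 100 mg/100 g.

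Since the recipe derives from a single laboratory, standard binding and spike recovery will be reconfirmed. Results will be expressed as heparin-binding lactoferrin.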